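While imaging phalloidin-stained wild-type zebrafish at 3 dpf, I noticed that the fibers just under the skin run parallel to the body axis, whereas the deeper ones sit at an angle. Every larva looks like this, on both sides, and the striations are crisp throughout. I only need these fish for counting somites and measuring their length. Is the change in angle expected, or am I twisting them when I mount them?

Yes, the change in angle is expected. The superficial layer consists of slow fibers, which run parallel to the body axis, while the deeper fast fibers run obliquely. A mounting twist would vary between larvae and distort the body outline, so your consistent pattern and crisp striations indicate normal anatomy.

Carry on mounting them as you are, flat on their sides with the eyes superimposed, using a spacer so the coverslip doesn't squash them. Count somites in one superficial plane, where the chevron boundaries are clear, and use the anus as a landmark to keep your place. Measure from the snout to the notochord tip, leaving out the fin fold. Fixation shrinks larvae slightly, so compare lengths only between fish processed the same way.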